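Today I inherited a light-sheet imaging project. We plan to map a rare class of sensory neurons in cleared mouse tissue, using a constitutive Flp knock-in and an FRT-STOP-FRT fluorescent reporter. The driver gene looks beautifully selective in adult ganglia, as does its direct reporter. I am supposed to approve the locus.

Flp excision is heritable, just like Cre excision, so that adult reporter cannot clear the locus. Tnfrsf17 (BCMA) is my reminder: it is confined to antibody-secreting cells in adults, but pulses in 4- to 8-cell embryos, and its constitutive Cre labels every tissue. I will examine our gene at each separate stage from oocyte through early post-implantation. Early transcripts would be a warning, though not proof, and would steer me toward imaging the direct reporter. Regardless, any first Flp litter gets its blood and organs compared with Flp-negative reporter siblings.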